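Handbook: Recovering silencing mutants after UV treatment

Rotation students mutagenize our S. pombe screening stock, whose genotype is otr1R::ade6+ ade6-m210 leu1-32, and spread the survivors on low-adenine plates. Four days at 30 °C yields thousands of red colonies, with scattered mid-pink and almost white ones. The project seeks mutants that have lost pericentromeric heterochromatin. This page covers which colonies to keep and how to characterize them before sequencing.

The customary approach is to take the palest colonies, and its flaw is that complete heterochromatin loss is not equally pale in all strains. With ade6-DN/N, clr4∆ is plainly pink, so taking only whites discards the desired mutants. Our stock carries ade6-m210, with which clr4∆ is faint pink or almost white. Pick pale colonies as usual.

1. Grow the parent and an ade6-m210 clr4∆ reporter strain on the same batch of plates. Findings on color are mixed across labs, and these controls check that the expected shades hold on our medium.

2. Collect faint pink to almost white colonies resembling clr4∆. This range contains the canonical mutants, although it separates them poorly from other pale mutants.

3. Restreak them beside both controls to make sure the color is stable. Do not rank them by growth without adenine, because chaperone mutants can outgrow clr4∆ there.

4. Test growth on rich medium. Move very slow or temperature-sensitive isolates down the queue, since those traits are typical of chaperone mutants and are not expected of clr4∆, dcr1∆ or ago1∆.

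5. Measure the reporter transcript by RT-qPCR. A colony that cannot make pigment may be white while its reporter remains silent.

6. Measure tlh or cenH RNA in the same samples. These transcripts rise strongly with general heterochromatin loss but stay largely silent in RNAi and chaperone mutants.

7. Perform H3K9me2 ChIP at native dg repeats and tlh, normalizing to act1. A clr4∆-like mutant drops to background at both, whereas an RNAi mutant keeps about a third to a half of the dg signal and retains the mark at tlh. ChIP at the reporter cannot separate them, because both lose the mark there.

Send isolates for sequencing once these assays support the plate result.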